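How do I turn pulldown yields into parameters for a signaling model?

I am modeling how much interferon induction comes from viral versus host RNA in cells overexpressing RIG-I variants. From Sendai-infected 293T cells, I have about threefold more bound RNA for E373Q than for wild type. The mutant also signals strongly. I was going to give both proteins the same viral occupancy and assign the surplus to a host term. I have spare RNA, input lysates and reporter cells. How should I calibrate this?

The usual approach treats host RNA as an addition to an unchanged viral load, but both compete for the same protein. ATP hydrolysis releases RIG-I from host duplexes. E373Q apparently stays trapped on them, leaving little protein for viral ligands. Your model predicts one-third of wild-type activity per nanogram, whereas you should expect nearly none. Strong signaling does not rescue the assumption, because the mutant responds to host RNA that wild-type reporter cells ignore.

Let viral occupancy vary, allow it to approach zero, and constrain it as follows.

1. Establish background using an irrelevant protein and an RNA-binding mutant, both pulled down from infected cells.
2. Add K270I to separate ATP binding from hydrolysis. It cannot signal, but its RNA should be about as stimulatory as wild type's.
3. Record RNA yields and recovered protein. Compare 28S:18S ratios with inputs, since selective 28S enrichment suggests trapping on ribosomes.
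4. Transfect equal masses, starting near 250 ng per well in 24-well plates. Convert background-subtracted signals to relative activity per mass, A, using wild-type dilutions.
5. Compute A × Y, where Y is the mutant-to-wild-type ratio of RNA yield per recovered protein. This is the key test. Your assumption requires about one, and a much smaller value indicates lost stimulatory RNA. Enter background-level results as upper bounds.
6. Quantify viral RNA in inputs and pulldowns, because mutant-induced interferon could suppress infection and mimic competition. Also mix the two RNA preparations to detect reporter inhibition.

If you take selectivity parameters from purified proteins, include ATP. Without it, or with a non-hydrolyzable analogue, wild type binds ribosomes about as well as the mutant.

Competition is the likely explanation rather than a directly measured one, so use your viral RNA measurements to set occupancy. Test endogenous expression separately before extending the model to it.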